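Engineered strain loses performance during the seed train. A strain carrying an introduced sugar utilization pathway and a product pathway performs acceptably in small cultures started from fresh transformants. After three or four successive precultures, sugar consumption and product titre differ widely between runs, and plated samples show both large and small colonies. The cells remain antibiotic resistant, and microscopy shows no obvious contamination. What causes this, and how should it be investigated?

The likeliest cause is that the pathways impose a burden or produce a toxic intermediate, so cells that inactivate them outgrow the producers. Antibiotic resistance only shows that the marker survives. The large colonies are probably the escapees.

There are three main mechanisms, in likely order:

1. Pathway genes are disrupted by deletions, insertion sequences or point mutations. Remove repeated promoters and terminators, lower expression, and consider a host deficient in recombination or mobile elements.
2. Plasmid copy number falls, or some cells lose the plasmid while their neighbours destroy the antibiotic, especially ampicillin. Change the marker, add a partition locus or integrate the genes.
3. Host mutations reduce expression or divert flux. Rebalance the pathway to relieve the stress that selects them.

To distinguish them, run three parallel seed trains, freezing samples at every stage. Plate each stage with and without antibiotic to measure plasmid loss and colony proportions, and test all stages in the same production assay. A decline with generation number supports takeover.

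Next, restreak about six colonies of each size and measure their sugar consumption and titre. Sequence whole plasmids from good and poor performers using long reads, since a short PCR can miss rearrangements. Then put plasmid from a poor performer into a fresh host, and the original plasmid into a cured poor performer. If the defect follows the plasmid, examine its sequence and measure copy number by qPCR. If it follows the host, or the pathways are integrated, sequence the genome. If all isolates perform normally, look at preculture conditions, especially transfer age, pH and oxygen.

In the meantime, start every run from a tested frozen bank, use fewer stages, transfer in exponential phase and keep the product pathway repressed until production. Using the introduced sugar as sole carbon source maintains its utilization, but does not protect production. If instability persists, couple product formation to growth. Validate any fix for 10 to 20 generations beyond the full process.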